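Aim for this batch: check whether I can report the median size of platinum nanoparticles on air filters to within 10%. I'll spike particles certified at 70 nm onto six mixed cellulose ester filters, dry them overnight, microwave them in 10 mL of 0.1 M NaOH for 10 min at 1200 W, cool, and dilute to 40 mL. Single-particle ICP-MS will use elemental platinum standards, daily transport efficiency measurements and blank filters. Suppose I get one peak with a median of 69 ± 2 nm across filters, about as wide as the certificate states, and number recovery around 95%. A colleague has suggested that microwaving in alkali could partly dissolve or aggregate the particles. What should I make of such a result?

Alkaline extraction followed by single-particle ICP-MS is well suited to robust particles such as gold. It relies on the filter breaking down while the particles remain insoluble and separate, and on each particle atomising completely so that its signal can be compared with dissolved standards. Platinum at 70 nm fits these requirements well, and mixed cellulose ester is readily degraded by hot alkali.

Dissolution would be a serious concern for an amphoteric oxide or a readily oxidised metal. Platinum, however, generally needs strongly oxidising, complexing conditions, which ten minutes in 0.1 M NaOH does not provide. Because diameter scales with the cube root of mass, a 10% decrease would require each particle to lose about 27% of its platinum. A median of 69 nm against 70 nm corresponds to about 4% by mass, which is within the measurement scatter.

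Aggregation is more plausible, since drying, heat and sodium ions can all destabilise a colloid. It would leave clear traces, though. A pair of 70 nm particles would register as one particle of about 88 nm, producing a shoulder or tail and lowering the count. Shifting the median by 10% would require a large fraction of the particles to be clustered. With 95% number recovery and an unchanged peak width, only a few percent can plausibly be involved. Dissolution and aggregation cancelling each other would not preserve both the width and the count either.

The result should therefore be accepted: the preparation preserves these particles, and the median is recovered well within 10%, with a bias of about 1.4% and a spread of about 3%. The colleague's concern has been tested and is not supported. The validation applies to platinum particles of around this size on these filters; field particles near the size detection limit or embedded in heavy dust would need their own check.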